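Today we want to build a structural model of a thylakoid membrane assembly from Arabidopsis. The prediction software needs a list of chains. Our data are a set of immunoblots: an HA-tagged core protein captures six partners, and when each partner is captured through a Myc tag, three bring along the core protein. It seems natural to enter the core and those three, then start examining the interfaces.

But the software can only arrange what you give it. Leave out a chain, and you may spend months studying a false interface. True components sometimes precipitate their partners in one direction only, perhaps because a tag is buried, so those other three are still in contention.

Let a native gel lead your choice. Dissolve the membranes gently, run the partners alongside the core protein, and blot for each tag. Enter a chain when it repeatedly migrates with the core and either pull-down is specific. Always load untagged plants too. Why? The HA antibody can recognize something large on its own, and you could mistake that for your assembly.

Now suppose a partner has no band there. Detergent may have peeled it away and left everything else together. Work down a detergent dilution series before striking it off or describing it as just associated. Only if the band stays absent should you consider tagging the other end.

Experience with this approach is mixed, so test it: does an uncertain partner's band disappear when you knock down the core?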